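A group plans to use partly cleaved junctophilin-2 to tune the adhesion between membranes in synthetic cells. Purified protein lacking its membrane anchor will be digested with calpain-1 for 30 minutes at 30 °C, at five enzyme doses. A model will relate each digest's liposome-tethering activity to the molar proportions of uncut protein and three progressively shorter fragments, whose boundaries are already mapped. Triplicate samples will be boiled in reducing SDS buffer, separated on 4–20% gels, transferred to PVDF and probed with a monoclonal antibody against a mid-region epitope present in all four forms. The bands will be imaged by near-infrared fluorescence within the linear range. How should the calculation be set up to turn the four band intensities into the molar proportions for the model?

The tempting calculation is to divide each background-subtracted intensity by the sum of all four in its lane. Each molecule carries one epitope, so you would not divide by molecular weight. This works provided that all four forms give the same signal per mole loaded.

Your design removes several threats to that. The epitope is present throughout, boiling and reduction largely erase conformational differences, and imaging is linear. However, linear detection says nothing about what fraction of each form reaches the membrane and stays there. Long forms can remain in the gel, short ones can pass through or wash off PVDF, and junctophilin-2 fragments may differ considerably in charge as well as size. A gradient gel does not guarantee equal recovery. Any such bias would repeat across triplicates and could make your model assign too much or too little activity to a fragment.

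Because your protein is purified and the boundaries are mapped, you can measure the relative responses cheaply. Run a few digests that together contain ample amounts of all four forms on paired gels, blotting one and staining the other directly with Coomassie. Include a calpain-only lane to identify overlapping enzyme bands. Stain intensity approximately tracks mass, so dividing it by each form's sequence-derived molecular weight gives relative moles. Each form's response factor is its blot intensity divided by that molar amount, adjusted for loading and scaled so that uncut protein equals one.

Set up the calculation by dividing each band's intensity by its response factor, then dividing that corrected value by the sum of the four corrected values in the lane. Do this per replicate before averaging. I am fairly confident this will give useful molar proportions, limited mainly by modest differences in dye binding. The factors may well differ, though I cannot predict by how much, and if they prove close to one, the calculation reduces to simple intensity fractions.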